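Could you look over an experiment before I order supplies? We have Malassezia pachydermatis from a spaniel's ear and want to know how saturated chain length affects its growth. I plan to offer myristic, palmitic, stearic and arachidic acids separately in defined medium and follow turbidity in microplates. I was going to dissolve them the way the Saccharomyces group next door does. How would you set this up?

Order Tergitol NP-40, taking care not to buy Nonidet P-40, and use it at 1% as your carrier. Saccharomyces groups often use Brij-58, in which starved M. pachydermatis fails to grow even on palmitate. Using less Brij does not help. Tergitol allows growth on palmitate without itself feeding the yeast. Documentation for this species is thin and covers one strain, so begin by comparing both detergents with and without palmitate.

For the screen, pick colonies into plain water. Deplete their lipid reserves by shaking roughly 5 million cells per ml in lipid-free, detergent-free minimal medium at 33°C for three days. Dissolve each acid at 10 mM in warm 10% Tergitol, filter, and rewarm before dispensing. Dilute cells and stock tenfold into medium, at 150 µl per well, and record hourly OD600 for 72 hours with shaking at 33°C.

Your three longest acids can aggregate, so subtract individual cell-free blanks and check wells microscopically. Expect good growth on palmitate, modest growth on stearate and arachidate, and little on free myristate. Carrier-only wells should remain clear.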